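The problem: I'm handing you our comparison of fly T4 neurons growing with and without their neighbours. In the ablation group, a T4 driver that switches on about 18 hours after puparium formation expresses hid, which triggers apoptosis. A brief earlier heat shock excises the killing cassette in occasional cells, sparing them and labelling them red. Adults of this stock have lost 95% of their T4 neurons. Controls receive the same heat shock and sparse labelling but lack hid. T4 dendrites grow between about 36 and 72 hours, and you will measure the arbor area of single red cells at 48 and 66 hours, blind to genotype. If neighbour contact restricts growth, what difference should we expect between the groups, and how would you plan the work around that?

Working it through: If contact restricts growth, spared cells should make larger arbors, probably more clearly at 66 hours than at 48. But that assumes they actually grow alone, so let's follow a red cell and its neighbours through the pupa.

The heat shock removes the red cell's cassette before the driver comes on, so it should never see hid, and I'm not worried about lingering damage. Controls get the same shock and label, which covers those effects, and blinding covers the tracing.

Its neighbours start transcribing the driver at about 18 hours. The driver protein has to accumulate, hid has to overcome the cell's apoptosis inhibitors, and the dying cell's processes have to be cleared. Eighteen hours could be enough for all that, but young neurons vary in their susceptibility, and driver strength can build slowly. Your 95% figure comes from adults. It would look the same whether those cells vanished at 30 hours or at 80, after the dendrites had finished growing.

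And we wouldn't notice from the red channel, because the doomed cells are the unlabelled ones. A red cell surrounded by intact dendrites would look just as solitary as one in an emptied neuropil. Equal areas could then be read as growth being independent of neighbours, when we had never removed them in time. That is my main concern, although I can't say that death is late in your stock.

What about the remaining 5%? T4 arbors overlap heavily, so some contacts may persist, but a twentyfold reduction during growth would still be a strong test. I wouldn't redesign for that.

So before the main series, I'd examine both genotypes at 36, 48 and 66 hours with a T4 membrane marker independent of the killing cassette, looking for surviving neighbour dendrites. If they are largely gone by 36, I'll proceed and expect larger arbors under your hypothesis, with no defensible percentage yet. If they persist, I'd expect little difference under either hypothesis, and we should get earlier killing before measuring anything.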